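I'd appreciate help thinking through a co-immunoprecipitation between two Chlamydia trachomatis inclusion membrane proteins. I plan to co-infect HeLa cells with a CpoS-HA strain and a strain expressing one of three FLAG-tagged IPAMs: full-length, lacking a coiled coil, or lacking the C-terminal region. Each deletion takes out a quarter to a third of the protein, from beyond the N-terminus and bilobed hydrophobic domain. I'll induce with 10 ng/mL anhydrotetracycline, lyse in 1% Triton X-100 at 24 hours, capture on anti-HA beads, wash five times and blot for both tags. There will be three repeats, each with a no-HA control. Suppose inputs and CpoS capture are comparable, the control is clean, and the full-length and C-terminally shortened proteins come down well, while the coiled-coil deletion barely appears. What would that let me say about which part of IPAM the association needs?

The obvious reading is that IPAM needs the coiled-coil region to associate with CpoS and can do without the C-terminal region. Comparable inputs and CpoS capture exclude poor expression or a failed pulldown as the reason for the missing band, and the clean no-HA control shows that recovery depends on the bait.

What could undo this is a coiled-coil deletion that never reaches the inclusion membrane. A protein stuck inside the bacteria could still appear in the input without ever having met CpoS, so the blot alone doesn't establish its location. For that to be the explanation, though, the deletion would have to disrupt export or membrane insertion. Inclusion membrane proteins carry their type III secretion signal at the N-terminus and are anchored by the bilobed hydrophobic domain, and all your constructs keep both. You are removing sequence from the part expected to face the host cytosol, where a coiled coil is well suited to binding partners.

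The C-terminal deletion helps here too. It removes a similar amount of protein and still comes down well, so losing a quarter to a third of IPAM does not in itself prevent delivery or association. Mislocalization would require a separate targeting function specific to the coiled-coil segment, and nothing in your result points to one. Anti-FLAG staining around the inclusion would document the location, but I would expect it to show all three proteins there.

The straightforward interpretation therefore holds. With the same pattern in three repeats, you can say that the region containing IPAM's coiled coil is required for efficient association with CpoS in infected cells, whether the contact is direct or within a larger complex, and that the C-terminal region is dispensable.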